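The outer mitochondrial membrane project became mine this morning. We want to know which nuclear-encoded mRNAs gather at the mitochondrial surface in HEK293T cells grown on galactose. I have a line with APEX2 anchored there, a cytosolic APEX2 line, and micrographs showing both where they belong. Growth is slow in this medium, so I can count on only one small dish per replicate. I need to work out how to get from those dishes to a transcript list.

The default would be 0.5 mM biotin-phenol, but that concentration was chosen for proteins and would leave me short of RNA. Ten times as much would increase the yield along with the share of RNA from the wrong places. I'll therefore build the plan around 5 mM biotin-aniline, which should give more material while keeping labeling local. The probe alone hardly affects survival, though the reaction with peroxide is toxic.

First, I'll prepare quencher containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox. The cells get probe in their medium for 30 minutes at 37°C, then 1 mM hydrogen peroxide for 10 seconds, then three rounds of quencher. I'll extract right away, remove DNA with DNase, reserve some input and bind the rest to streptavidin beads.

Second, I'll measure my own gain against 0.5 mM biotin-aniline. Direct support for the dose effect comes from the L242F variant, and my lines carry ordinary APEX2. If I rebuild them, L242F should offer about 1.5 to 2 times the RNA, but I would have to recheck localization.

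With equal cDNA fractions in the qPCR, percent recovery = 100 × k × 2^(Ct_input − Ct_enriched). If I reverse transcribe 0.2 µg of input, pull down from 10 µg and reverse transcribe half the eluate, k is 0.2 ÷ 10 ÷ 0.5, or 0.04. I'll calculate recovery for a known mitochondrial surface mRNA and for nuclear XIST. The 5 mM dose stays if the target goes up and the target-to-XIST ratio does not fall.

Third, because this surface faces the cytosol, I'll label and sequence the cytosolic line in exactly the same way as my reference. An ROC curve built from known surface and non-surface transcripts will set my threshold. Anything unexpected must pass single-molecule FISH before I call it localized.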